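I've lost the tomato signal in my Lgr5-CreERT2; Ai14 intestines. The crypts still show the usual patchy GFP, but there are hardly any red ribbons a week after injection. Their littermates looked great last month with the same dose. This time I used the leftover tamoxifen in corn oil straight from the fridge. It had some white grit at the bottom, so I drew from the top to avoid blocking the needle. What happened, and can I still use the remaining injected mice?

That white grit was almost certainly tamoxifen that had crystallised in the cold, so the oil you drew from the top delivered too little. The patchy GFP is normal for this line and shows that the Lgr5 allele is still expressed.

Make a fresh batch at 20 mg/ml, shaking at 37°C in the dark for several hours or overnight until completely clear. Warm any stored aliquot and hold it up to the light before injecting, and discard it if crystals remain.

The remaining mice are usable if you just need labelled ribbons. Provided your animal protocol allows it, give one your usual dose from the fresh stock and look after two or three days, when many GFP-positive crypts should be red, then redose the rest. Ribbons should follow by five to seven days. If fresh drug also fails, check the injection technique and the tamoxifen powder. A missing Ai14 allele is only worth chasing in mice with no red cells at all.

I wouldn't redose them for a timed trace or clone-size measurements, because you couldn't reliably tell which pulse labelled a clone. You could instead harvest them as they are for sparse clonal tracing, since the start date is known, but keep them separate from last month's cohort when comparing labelling efficiency.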